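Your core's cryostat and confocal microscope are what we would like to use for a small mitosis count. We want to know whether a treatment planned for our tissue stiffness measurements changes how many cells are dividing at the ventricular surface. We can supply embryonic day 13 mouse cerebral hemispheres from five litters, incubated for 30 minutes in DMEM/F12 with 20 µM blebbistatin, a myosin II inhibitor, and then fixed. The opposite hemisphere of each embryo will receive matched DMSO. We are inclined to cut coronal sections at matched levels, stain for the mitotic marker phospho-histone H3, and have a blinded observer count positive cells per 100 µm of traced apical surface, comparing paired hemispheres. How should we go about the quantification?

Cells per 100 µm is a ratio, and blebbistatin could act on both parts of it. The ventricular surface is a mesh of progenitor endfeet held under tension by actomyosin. So I need to ask whether half an hour without myosin II activity actually enlarges that mesh. Lower tension could let it spread, but crowded cells could equally keep their footprints. Only experimental findings, so far limited, decide between these, since nothing in the protocol does. As it turns out, endfeet generally stay about the same size in blebbistatin, although the wall curls less. The treatment to watch is nocodazole, which removes the microtubules keeping progenitors narrow and can lengthen the surface. Findings on that are mixed across laboratories and deserve checking locally, but you are not disrupting microtubules.

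That leaves traced length as a suitable denominator, and the opposite hemisphere controls for stage, dissection and DMSO.

Please proceed with the quantification you describe. Score positive cells at the ventricular surface blind, using one staining criterion, and divide by the contour length to give one value per hemisphere. Then compare partners across the five litters. Comparing a few existing traces between matching landmarks would cheaply confirm that the surface has held its length, which I think very likely.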